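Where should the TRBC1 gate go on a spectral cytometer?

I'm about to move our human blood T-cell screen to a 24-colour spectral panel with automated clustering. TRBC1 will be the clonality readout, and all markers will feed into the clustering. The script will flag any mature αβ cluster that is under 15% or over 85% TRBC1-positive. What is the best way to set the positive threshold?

Most people would start with a fluorescence-minus-one control and call everything above it positive. That locates background, but it cannot tell you which isoform a weakly stained cell carries. TRBC1-only staining can create spurious dim subsets in benign as well as malignant T-cells, though how often on your instrument is not established. Your algorithm could group those cells by their dimness and then flag them for being uniform.

Make two changes. Add anti-TRBC2 to the tube, and remove both TRBC channels from the clustering inputs. For every αβ cluster with at least 200 events, compute TRBC2-positive events divided by TRBC1-positive events, and flag values below 0.18 or above 5.7. Set the two regions on a normal control, retitrating if they overlap. Send dim or double-negative clusters for cytoplasmic staining of both isoforms once γδ and NK cells are excluded.

Until the antibody arrives, apply your 15% and 85% limits only where there is no dim subset. Have the script mark the others as indeterminate, for expert review and another clonality assay where clinically warranted.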